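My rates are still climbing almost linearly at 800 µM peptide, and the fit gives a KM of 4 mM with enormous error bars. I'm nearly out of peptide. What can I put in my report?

You can report kcat/KM, which your data should define well even without saturation. Take the slope of initial rate against peptide concentration in the linear, low-concentration range and divide it by the enzyme concentration. Give a confidence interval, and say if you assumed the enzyme was fully active. If you don't know its concentration, report the slope as Vmax/KM.

Don't quote 4 mM or the fitted kcat as measurements. Your highest concentration is only a fifth of that KM, so many pairs of KM and Vmax fit about equally well. Show the plot with all the points and write something like: "No saturation was observed up to 800 µM peptide, indicating KM > 0.8 mM. Individual values of kcat and KM could not be determined. The initial slope gave kcat/KM = X ± Y M⁻¹ s⁻¹."

Reaching saturation could take well over 10 mM peptide, so spend what remains on duplicates at perhaps 50, 100 and 200 µM, with no-enzyme blanks and under 10% conversion. If there is only enough for one reaction, follow about 50 µM to completion and fit a single exponential. Provided the enzyme stays active and product doesn't inhibit, that rate constant divided by enzyme concentration also gives kcat/KM.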